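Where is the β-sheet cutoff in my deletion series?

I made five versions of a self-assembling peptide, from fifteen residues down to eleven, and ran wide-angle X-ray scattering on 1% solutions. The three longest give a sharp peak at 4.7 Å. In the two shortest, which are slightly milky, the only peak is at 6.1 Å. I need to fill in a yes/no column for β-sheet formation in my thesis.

Best answer: Most people would enter "no" wherever the 4.7 Å peak is missing, but β-sheet fibrils can pack so that this reflection never appears. Your 6.1 Å peak might come from stacked sheets, despite being under the usual 8–12 Å. That assignment is unproven without diffraction from aligned fibrils.

Run infrared spectra in D₂O on trifluoroacetate-free samples matched to your X-ray conditions, and image them by cryo-electron microscopy. A strong, narrow band near 1620 cm⁻¹ plus fibrils means "yes." Meanwhile, enter "different packing; β-sheets not excluded."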